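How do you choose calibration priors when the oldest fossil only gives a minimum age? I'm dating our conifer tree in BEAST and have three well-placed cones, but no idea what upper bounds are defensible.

I would use each cone as a hard minimum with a generous soft maximum, and put most of the effort into justifying a maximum for the root. The cones cannot supply upper bounds themselves, so those must come from older, well-sampled deposits where the group should have been preserved but is absent.

Take the youngest possible age of each fossil's bed as the minimum. Calibrate the crown node only if the cone's characters place it inside the crown; otherwise use the stem node. For a root at crown conifers, the earliest conifer fossils, around 310 million years old, are a reasonable guide to a soft maximum. The earliest seeds, around 365 million years old, give a more conservative one. A single family needs its own bound, and Leslie and colleagues' conifer dating papers are a good starting point.

In BEAST, use a lognormal with the offset at the minimum, S around 1, and M chosen so that the 97.5% quantile reaches your maximum. With "mean in real space" unticked, M is ln(maximum minus minimum) minus 1.96 times S. Bounds of 100 and 200 million years give M of about 2.65 and a median near 114. That assumes the fossil is fairly close to the true divergence, so where the record is poor, use a uniform prior from the minimum to the root maximum.

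Before the real analysis, sample from the prior alone, because the calibrations and tree prior interact and can shift the bounds you intended. Then compare lognormal and uniform priors, try an older root maximum, and drop each cone in turn. If the dates move substantially, report that range. A posterior piled against a maximum means that bound is driving the answer.

If you can assemble a few dozen fossils assignable to clades, the fossilised birth-death model is a good alternative that avoids individual node maxima, although it still needs an origin prior. With only three, I would stay with node calibrations.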